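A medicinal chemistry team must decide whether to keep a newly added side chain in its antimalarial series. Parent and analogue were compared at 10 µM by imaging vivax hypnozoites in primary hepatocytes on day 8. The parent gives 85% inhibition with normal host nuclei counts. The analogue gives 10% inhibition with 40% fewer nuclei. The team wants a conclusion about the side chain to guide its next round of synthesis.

The usual approach compares the two percentages and concludes that the side chain destroys activity. Its flaw is that the analogue was measured in damaged host cells.

Question 1. Why might the analogue still be the more potent compound?

Answer. Hypnozoites remain countable until cleared, and clearance often fails at host-toxic doses. The analogue could work at 0.1 µM yet leave parasites visible at 10 µM. It could also be merely toxic, and this well cannot distinguish the two.

Question 2. What experiment should precede further synthesis?

Answer. Titrate both compounds through about twelve threefold steps from 50 µM, in duplicate, counting parasites and nuclei. Look for a trough in parasite counts followed by a rise where nuclei decline. The mechanism is unproven, so check that these coincide.

Question 3. What would justify keeping the side chain?

Answer. The analogue must inhibit reproducibly without nuclei loss and compare favorably in EC50 and margin to the dose causing 20% nuclei loss. Omit toxic, rebounding points from the fit but display them, because including them can misrank the pair.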